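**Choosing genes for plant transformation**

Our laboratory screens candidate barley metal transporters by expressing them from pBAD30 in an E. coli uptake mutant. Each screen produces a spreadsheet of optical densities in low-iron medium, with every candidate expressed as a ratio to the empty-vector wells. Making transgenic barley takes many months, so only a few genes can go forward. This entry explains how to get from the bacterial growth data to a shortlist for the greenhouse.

Do not shortlist from the ratios until their shared denominator has been checked. A vector that injures the host can make useless genes look promising. In GR536, for instance, intact pBAD30 promotes lysis by the strain's ϕ80 prophage, and filling the cloning site can reduce that damage without supplying any transporter.

1. **Establish whether the baseline is healthy.** This step matters most. Run candidates and empty vector beside the host without plasmid, an unrelated insert and, where possible, inactivated candidates. If the empty vector is the sole poor grower, the hits are probably spurious. Extra replicate wells only repeat the error.

2. **Record the beginning of growth closely.** Set six-minute reads and view OD600 on a linear scale, watching for plateaus or falls before about 0.25. Regrowth can erase these from hourly or final readings.

3. **Include iron-replete wells.** Collapse in well-supplied cells points to something other than iron shortage.

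4. **Test for released phage.** Pellet samples from around the plateau and spot a tenfold series of each supernatant on a sensitive strain in soft agar. Calculate PFU/mL as plaques × fold dilution / mL spotted. A matched ΔfhuA lawn should resist ϕ80, and genome sequencing can confirm the prophage. Take viable counts as well, because abundant phage need not mean heavy cell loss.

5. **Rebuild a failing screen.** Use FLP to remove FRT-flanked resistance cassettes from the host, and adopt an inactive-insert or cloning-site-deleted baseline. Neither change removes the prophage, so require smooth early growth matching the host without plasmid. Rerun the candidates, since titres cannot be used to adjust old ratios.

6. **Select from the validated comparison.** Advance genes whose benefit is specific to low iron, and measure iron uptake before calling them transporters.

This problem is documented for one host–vector combination, and its mechanism is unexplained. Keep any empty vector that passes these checks, and do not discard earlier shortlists merely because the host contains a prophage.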